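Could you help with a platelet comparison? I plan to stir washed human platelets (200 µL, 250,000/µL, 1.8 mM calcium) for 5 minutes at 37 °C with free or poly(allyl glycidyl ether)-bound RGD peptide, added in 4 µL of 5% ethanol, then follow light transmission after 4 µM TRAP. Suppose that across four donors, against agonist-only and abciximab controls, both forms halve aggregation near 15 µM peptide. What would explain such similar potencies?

TRAP activates platelets through PAR1, opening integrin αIIbβ3 so that fibrinogen, here released from the platelets' own granules, can bridge neighbouring cells. RGD competes for that binding site. A polymer substantially improves potency per peptide mainly when several peptides on one chain can engage integrins at once.

An inhibitory solvent shared by both forms could also make them look alike, but 4 µL of 5% ethanol in 204 µL gives only about 0.1%. That is well tolerated by platelets and far too little to halve a TRAP response. It is also constant across doses, so it cannot generate the concentration dependence.

The likeliest explanation is therefore that the bound peptides act as independent, monovalent competitors. Each integrin has one RGD site, and a compact, flexible chain may seldom span two receptors, while any small gain from rebinding can be offset by steric hindrance. Half-inhibition near 15 µM is reasonable for a short RGD peptide, so conjugation has preserved its activity without giving a net multivalent advantage.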